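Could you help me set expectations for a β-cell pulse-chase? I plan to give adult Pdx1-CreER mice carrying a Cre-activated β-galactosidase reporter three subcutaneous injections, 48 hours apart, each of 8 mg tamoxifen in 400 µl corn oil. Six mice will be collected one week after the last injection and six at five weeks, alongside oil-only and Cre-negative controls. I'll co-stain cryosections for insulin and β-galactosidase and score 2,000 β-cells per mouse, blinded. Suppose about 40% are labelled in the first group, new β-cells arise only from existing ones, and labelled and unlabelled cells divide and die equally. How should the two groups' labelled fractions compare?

On your assumptions, you would expect about 40% in both groups, because labelled and unlabelled β-cells replace themselves equally. That also requires labelling to have finished by the first collection.

I doubt it will have. You are giving 24 mg of tamoxifen, roughly 1 g/kg in total, in 1.2 ml of oil under the skin. That forms a slowly emptying depot, and tamoxifen and its active metabolites can keep driving CreER into the nucleus for weeks. About 60% of β-cells are still available to recombine at one week, and each conversion is permanent. If just a quarter of them converted, you would reach 55%. Neither control would reveal this, since one lacks drug and the other lacks Cre.

Expect the five-week fraction to be higher, by an amount that is hard to predict. Continued labelling could also mask dilution by new cells from another source. Use a smaller dose, preferably by gavage, and take your baseline only once a pilot time course shows that labelling has plateaued.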